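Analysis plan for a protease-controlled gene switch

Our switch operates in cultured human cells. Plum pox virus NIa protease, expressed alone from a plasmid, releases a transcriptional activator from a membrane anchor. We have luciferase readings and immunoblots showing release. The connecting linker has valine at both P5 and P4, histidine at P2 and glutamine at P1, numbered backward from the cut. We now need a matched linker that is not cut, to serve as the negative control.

Design. Each candidate will be written out from P8 to P3′ and read with the cut moved one and two residues either way. Valine at P4 together with alanine, serine, glycine or threonine at P1′ will count as a possible site, whatever occupies P1.

The customary glutamine-to-alanine control meets this criterion. One residue upstream, the P5 valine becomes P4, histidine becomes P1 and the introduced alanine becomes P1′. That control could still release activator and inflate our background. We will therefore substitute alanine at both P2 and P1, then repeat the scan.

Validation. Original, single-mutant and double-mutant constructs will carry tags on both termini and be blotted after expression with active or inactive protease. A control will qualify only if neither tag reveals protease-dependent fragments. Remaining full-length protein will not count as proof.

Limits. The upstream cut has been inferred but not mapped, and protection by the double change is not established for this protease or in human cells. If fragments persist, we will redesign the linker.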